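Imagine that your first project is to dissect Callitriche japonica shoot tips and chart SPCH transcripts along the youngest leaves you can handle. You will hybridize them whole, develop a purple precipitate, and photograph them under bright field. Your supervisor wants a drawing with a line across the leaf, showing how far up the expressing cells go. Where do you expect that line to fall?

If you follow the purple, expect it to fall at the very base. Yet look at this species with tyramide-amplified fluorescence, clearing and a confocal, and you also see SPCH in apical cells, overlapping the MUTE domain. Your drawing could leave out part of the very thing you were asked to draw.

Why the difference? Perhaps the colour reaction is less sensitive. Perhaps it is stage, since SPCH expression shifts as the leaf grows, or perhaps it lies in hybridization, antibodies, clearing or optics. You can find out whether detection matters by making everything before it the same.

So, first, choose primordia of one size. Take them through preparation and hybridization together, following the fluorescence protocol, with a single DIG-labelled probe. If you remember one thing today, remember that they stay one batch until detection.

Second, divide them three ways. Develop some for the usual time, develop some for longer, and send the rest to fluorescence. Give every group a sense control treated the same way.

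Third, reproduce the working fluorescence procedure before you tinker. That means mouse anti-DIG, then goat anti-mouse, then Alexa Fluor 488 tyramide. After that come two days in 1% Calcofluor White in ClearSee, and then confocal imaging.

Fourth, compare where the signal ends. Does a green haze count? No. You want clusters of granular dots that you don't find with the sense probe. And label empty areas "not detected", because neither method proves absence.

Now you can choose. When all three groups agree, the ordinary stain serves equally well for that probe, stage and preparation. When longer development finds the extra cells too, and its control stays blank, a longer wait may be all you need. When only fluorescence finds them, that points to detection or imaging, and you draw your line from the fluorescence.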